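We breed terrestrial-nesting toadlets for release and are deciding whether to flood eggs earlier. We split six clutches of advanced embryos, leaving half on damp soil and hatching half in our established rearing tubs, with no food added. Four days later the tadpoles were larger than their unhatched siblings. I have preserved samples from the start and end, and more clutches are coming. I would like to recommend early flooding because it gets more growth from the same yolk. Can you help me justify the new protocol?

Your tadpoles spent four days in established tubs, probably with working mouths, and those tubs almost certainly carry biofilm. Even apparently clean water can let larvae fill their guts and pass feces within two days, while siblings on land stay packed with yolk. The benefit you credit to yolk might therefore depend partly on your tubs. The evidence for this is only qualitative and from one species, so test it as follows.

1. Start with the preserved animals, as this matters most. Photograph every individual in both groups from below under a dissecting microscope, opening opaque abdomens. Rate remaining yolk, foreign material and feces separately, with the unhatched siblings as your reference. If the tadpoles have eaten, your endpoint cannot isolate yolk conversion.

2. Sample each new clutch when you divide it, then take both groups together, perhaps every twelve hours. Visible yolk may be gone in two days.

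3. Score these samples the same way to date the onset of ingestion, and use only earlier ones for claims about yolk. If that leaves too little time, try rinsing the hatchlings, filtering the water and replacing containers frequently. Then inspect the guts again.

4. For each clutch and treatment, calculate efficiency as dry tissue gained divided by dry yolk lost. Keep foreign contents out of both weights, taking care because yolk can sit within the gut coils. Emptying a gut cannot undo growth from food. If intake supplies a fraction f of the gain, efficiency is inflated by 1/(1 − f), so a quarter would make it a third too high.

5. Establish which comes first, the size advantage or the foreign material. Your proposed justification requires higher efficiency before ingestion, since larger size could also reflect faster yolk use.

If the advantage comes only later, or the guts are unreadable, write that larvae grew more in water, possibly through yolk use, incidental feeding or both. Early flooding may still be worthwhile, but the gain might not carry over to freshly scrubbed tanks.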